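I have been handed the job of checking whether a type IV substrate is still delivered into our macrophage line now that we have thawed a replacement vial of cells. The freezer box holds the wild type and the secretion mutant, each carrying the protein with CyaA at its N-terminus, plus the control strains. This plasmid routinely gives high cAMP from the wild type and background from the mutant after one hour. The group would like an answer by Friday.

Most people would start by using the existing strains in the usual assay, so I will consider whether anything argues against that. A single fusion can mislead when the protein is untested. Some substrates need CyaA at the C-terminus despite the usual position of type IV signals, and neither good expression nor a relative's behaviour settles the choice. For a new candidate, I would build both versions.

Here, however, this exact fusion already gives secretion-dependent delivery. Its orientation is validated for this protein, and a fresh vial of cells does not change the construct. One orientation is enough, and I can proceed without cloning.

1. I will plate the replacement cells at our normal density, with replicate wells for each condition. If any of the older culture remains, I will plate it alongside.
2. I will grow the wild type and mutant carrying the fusion and confirm by blot that both express it.
3. I will infect at our usual dose, including uninfected wells, bacteria expressing CyaA alone and our standard positive control.
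4. At one hour, I will lyse the cells and measure cAMP against a fresh standard curve.
5. I will take background from this run's uninfected and reporter-only wells, because the new cells may have a different baseline.
6. I will repeat the assay on another day. A reproducible signal above background, with a clear drop in the mutant, will let me report that delivery still occurs.

If the signal is missing, I will look at the positive control and the blot, then check cell health, bacterial uptake and the cAMP reagents. Those could have changed since the last successful run, whereas the reporter is where it has always been. I will streak the strains today.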